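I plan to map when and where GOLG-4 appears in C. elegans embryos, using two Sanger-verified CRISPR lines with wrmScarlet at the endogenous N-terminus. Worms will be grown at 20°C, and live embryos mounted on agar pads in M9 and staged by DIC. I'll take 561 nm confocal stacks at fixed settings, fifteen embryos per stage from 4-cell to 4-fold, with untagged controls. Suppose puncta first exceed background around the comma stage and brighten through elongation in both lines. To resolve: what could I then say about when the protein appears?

I could say that tagged GOLG-4 becomes detectable in puncta around the comma stage, so the protein is present by then. I could not say that it first appears then, and it may well be made considerably earlier.

The reason is that wrmScarlet has to fold and mature its chromophore before it fluoresces. That lag would be negligible if it took minutes, but the parent protein, mScarlet, matures slowly, on a scale of roughly one to several hours, and 20°C will probably slow it further. The embryo reaches comma only about seven hours after fertilisation and passes from comma to 2-fold in about an hour. The delay could therefore span several of my stages, always making the onset look late. Protein made during gastrulation could first cross my detection threshold around comma.

The brightening through elongation has the same ambiguity. It could reflect new synthesis, maturation of an existing pool, or concentration of the protein on Golgi membranes. Maternal protein would have had longer to mature, so dark early embryos argue against a large, long-lived maternal pool in puncta, but they do not exclude low levels or recent synthesis.

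Agreement between the two lines does not help with timing, since both carry the same fluorophore. The untagged controls establish that the puncta are not autofluorescence, but cannot reveal tagged protein that is still dark.

To date the onset, I will immunostain fixed, staged embryos with an antibody that recognises the tag regardless of chromophore maturation, alongside untagged controls. A knock-in with a faster-maturing GFP or mNeonGreen would give a live comparison. Puncta seen before comma by either method would move the onset earlier. Until then, I will report the result as the onset of detectable wrmScarlet fluorescence.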